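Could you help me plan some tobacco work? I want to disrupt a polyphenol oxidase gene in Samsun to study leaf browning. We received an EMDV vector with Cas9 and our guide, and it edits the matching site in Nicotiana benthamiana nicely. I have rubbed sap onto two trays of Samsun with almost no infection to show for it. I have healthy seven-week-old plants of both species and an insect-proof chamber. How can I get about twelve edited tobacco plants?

Use your Samsun as rootstocks and let N. benthamiana scions pass the virus down. You might expect a growing tobacco shoot on top to draw in more virus, but rootstocks give around threefold more editing, probably through more extensive infection. The evidence is narrow, so you could include a few reversed grafts and compare them by sequencing.

Your plants are the right age, so start now in that chamber.

1. Pair stems of equal thickness. Top each Samsun, leaving several leaves with axillary buds, and make a slit about 1 cm deep. Wrap a wedge-shaped N. benthamiana shoot into it.
2. Give the grafts seven days of continuous light at 27°C and 80% humidity. Then switch to 25°C and 16-hour days.
3. Once they have healed, rub two leaves per scion with fresh sap from your infected N. benthamiana, and rinse them.
4. Watch for symptoms in the scion at about two weeks and in Samsun at about four. Leave the Samsun side shoots on, and pick their young, symptomatic leaves a week later.
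5. Measure indel reads over total reads for each homeolog, and take the best leaves forward.
6. Put sterilized discs on Murashige and Skoog medium with 1 mg/L benzylaminopurine and no selection for four to six weeks. Follow with about three weeks of hormone-free rooting.

Halve your leaf reading before deciding how many shoots to keep, because uninfected cells seem to regenerate preferentially. If the leaves read 60%, assume 30% edited plants. You would need 12 ÷ 0.30 = 40 on average, so raise about 55. You will need more if all twelve must be complete knockouts.

Finally, genotype all copies and run RT-PCR for the virus separately. Only around a tenth of regenerants may be both edited and clean, so keep the infected mutants too. Self them, and verify that the seedlings inherit the edit and lack the virus.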